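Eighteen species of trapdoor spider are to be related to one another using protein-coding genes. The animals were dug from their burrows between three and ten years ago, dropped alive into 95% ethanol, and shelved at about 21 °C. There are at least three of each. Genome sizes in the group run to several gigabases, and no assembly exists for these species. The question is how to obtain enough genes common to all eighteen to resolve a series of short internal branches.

An expressed gene leaves many RNA copies in a body, and those copies break in different places. Suppose each bond breaks independently with probability p. Among N copies, about N(1 − p)^k retain a given stretch of k bases. Short stretches therefore remain plentiful after full-length molecules have become rare, and overlapping stretches are all that assembly requires. Ethanol probably keeps p low by removing water.

Transcripts also omit the introns and intergenic DNA that consume shotgun reads, and they require no baits. It follows that shelved spiders deserve an RNA attempt before anyone digs again. A reasonable expectation is a few thousand shared genes and roughly 90% of BUSCOs, perhaps counting partial ones.

1. Breakage accumulates, so include the oldest animals in a small pilot.
2. Recovery rises with N, so use an entire blotted spider, pulverized over liquid nitrogen, and save another as a voucher. Use 900 µl of TRIzol with 8 µl of glycogen to limit losses, increasing both for heavy animals.
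3. Fragment length matters, so rank extracts by their whole Bioanalyzer Pico profiles. Natural 28S cleavage confounds integrity scores.
4. Template may be scarce, so use low-input cDNA synthesis and amplification before Nextera XT preparation.
5. Long reads aid overlap, so bead-select from both sides for 500–700 bp and read 250 bp from each end.
6. Overlaps yield redundant transcripts, so follow Trinity or rnaSPAdes with CD-HIT at 90% identity, predicting coding regions from the longest.
7. Whole bodies contain prey and microbes, so filter their sequences out.
8. Trees require orthologs, so apply HaMStR to curated arachnid OrthoDB groups at E < 1e-20, with OMA as a comparison. Require 200 aligned amino acids and allow up to 50% missing data.

This argument does not predict how many specimens will fail. Examine complete versus fragmented BUSCOs, 3′ bias and recovery from subsampled reads, and substitute DNA or fresh tissue after repeated failures.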